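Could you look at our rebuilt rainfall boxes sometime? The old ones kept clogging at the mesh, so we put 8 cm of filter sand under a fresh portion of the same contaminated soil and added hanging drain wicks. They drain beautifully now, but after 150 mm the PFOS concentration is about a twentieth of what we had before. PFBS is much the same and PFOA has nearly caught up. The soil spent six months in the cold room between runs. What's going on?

Most likely the new drainage layer is holding back the PFOS. The wicks keep the sand unsaturated, and PFOS collects at air-water interfaces, even in sand that barely sorbs it when saturated. PFOA does this less and PFBS hardly at all, which matches your pattern. Each centimetre of drained sand can delay PFOS by roughly 65 mm of drainage, so breakthrough could take about 500 mm, though that may be out severalfold.

There are three other candidates, likeliest first:

- The soil itself is drier without the clogging, so it has more interface and shorter contact times. That may be more realistic than your old runs.
- The wicks may sorb PFOS. Drip some old leachate through a hanging offcut, and change material if you lose much.
- Storage may have changed the soil, though a twentyfold drop is unlikely. A batch leach will show whether PFOS still comes out readily.

The quickest direct check is to take one box apart and extract the sand in 2 cm slices with methanol, pore water included, alongside unused sand. If it holds roughly the missing mass, mostly near the top, you have your answer. Keep the other boxes running meanwhile.

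To measure what leaves the soil, spread the wick fibres directly beneath it. If clogging returns, try minimal coarse gravel, keeping the wicks touching the soil, since even 1 cm of sand could distort a 150 mm run. Check the new base with PFOS and a tracer at your usual rain rate. If you keep the present design, extract the sand and wicks at the end and add that mass to the leachate total.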